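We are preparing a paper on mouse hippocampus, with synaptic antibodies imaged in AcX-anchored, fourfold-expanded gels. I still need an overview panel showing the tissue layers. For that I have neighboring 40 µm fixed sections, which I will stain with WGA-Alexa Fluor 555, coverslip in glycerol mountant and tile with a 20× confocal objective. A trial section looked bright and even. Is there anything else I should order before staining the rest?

A quick answer might have you buying extra anchoring reagents that this panel does not need. WGA becomes troublesome when it must survive gelation, digestion and expansion. It has few lysines for AcX to react with, so much of it can wash out. In that situation you would use biotinylated WGA, bind acrylamide-modified streptavidin before gelling, and detect it afterward with a biotin-coupled fluorophore. Experience with that varies between labs, so it would need its own pilot.

Your WGA sections go straight under a coverslip and never enter a gel. Ordinary fluorescent WGA is therefore the right choice, and your trial section is a fair guide to the final brightness.

Stain the remaining sections as you did the first, wash well and mount them. Image an unstained section to judge autofluorescence, and take a short z-stack to confirm even labeling at your chosen depth. Set the exposure below saturation and hold it constant across tiles. The antibodies in your expanded samples generally anchor adequately with AcX, so that protocol can stay too.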